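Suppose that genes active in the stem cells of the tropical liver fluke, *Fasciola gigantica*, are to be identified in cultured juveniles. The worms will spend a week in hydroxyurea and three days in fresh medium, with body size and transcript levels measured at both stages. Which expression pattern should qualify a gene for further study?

A rebound is informative only if division resumes. In the related *F. hepatica*, juveniles enlarge within three days of leaving a week of 25 mM hydroxyurea, yet EdU-labelled nuclei stay scarce. Whether *F. gigantica* behaves likewise is an open question, so measure 24-hour EdU labelling and the presumed stem cell markers *nanos* and *ago-2* beside age-matched untreated worms. Demand that candidates rebound only if labelling and markers both return. Otherwise, try comparing cultures with and without serum, and accept genes whose in situ signal coincides with a 24-hour EdU pulse.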